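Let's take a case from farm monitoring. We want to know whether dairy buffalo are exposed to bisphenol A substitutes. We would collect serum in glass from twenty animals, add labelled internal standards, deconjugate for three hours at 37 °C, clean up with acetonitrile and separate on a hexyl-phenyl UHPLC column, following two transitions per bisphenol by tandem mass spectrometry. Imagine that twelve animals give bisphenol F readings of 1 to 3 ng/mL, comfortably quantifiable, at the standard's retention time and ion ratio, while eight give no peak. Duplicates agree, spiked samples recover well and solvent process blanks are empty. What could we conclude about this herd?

We first need to be satisfied that the peak is bisphenol F. Acetonitrile leaves plenty of natural serum and dietary compounds in the extract, so could one be passing for it? That compound would have to elute at the same time, share the precursor mass and yield both fragments in the same proportion as the standard. Such a coincidence is unlikely, and our peaks are large enough for the ion ratio to be reliable. Eight sera carry much the same background yet give no peak, which also argues against an ordinary serum constituent. Co-eluting material more commonly suppresses or enhances ionisation, and the labelled standards correct for that, as the good recoveries confirm. The empty blanks argue against contamination during preparation.

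We can therefore conclude that this herd is exposed to bisphenol F. Twelve of the twenty animals sampled, or 60%, carried 1 to 3 ng/mL in serum, counting free and conjugated forms together, while the other eight were below our detection limit at the time of sampling.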